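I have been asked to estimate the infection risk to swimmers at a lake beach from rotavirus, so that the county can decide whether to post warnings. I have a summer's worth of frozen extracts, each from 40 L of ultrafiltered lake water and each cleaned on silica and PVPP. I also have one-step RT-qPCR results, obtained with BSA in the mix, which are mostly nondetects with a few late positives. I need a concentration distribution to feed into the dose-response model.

Humic substances concentrate along with viruses, and what survives both columns can suppress RNA detection even with BSA present. My nondetects could therefore make a risky beach look safe.

Before modeling, I will remeasure with T4 gene 32 protein at 25 ng/µL plus non-acetylated BSA at 400 ng/µL, using 5 µL of template in 25 µL and the same mix for standards. BSA often buys a cycle at most. The gene 32 protein may buy several, enough to move concentrations tens of times or more.

That benefit is poorly established and inconsistent across labs, so I will first spike rotavirus RNA into my worst extracts and clean water. Triplicates with neither protein, each alone, and both, all on one plate, will show which mix fails least and lags least.

Then every sample gets a rotavirus spike, since a surrogate could understate the delay. Allowing for native target, suppression is about (1 + E)^ΔCt, where E is fractional efficiency and ΔCt is extract Ct minus water Ct. Beyond two cycles, I will dilute or repurify and retest. Negatives that stay inhibited are inconclusive and cannot enter my model as zeros.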